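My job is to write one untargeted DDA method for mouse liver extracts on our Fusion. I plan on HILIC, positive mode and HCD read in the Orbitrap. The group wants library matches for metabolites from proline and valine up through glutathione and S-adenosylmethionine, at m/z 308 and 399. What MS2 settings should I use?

I'm asking a single scan to catch things of very different sizes. Being allowed to type in a range doesn't make sensitivity flat across it, and reaching for one extreme may starve the other.

Proline and valine tempt me to start at 50, as I would on a Q Exactive. But a Fusion can lose fragments beyond roughly five times the first mass, probably on their way to the analyser. Above 250 I'd be weakening peaks such as S-adenosylmethionine's 298, and might reject correct matches.

I'll draft the method at 85, which should reach about 425. That drops 70, 72 and 84, so I'll trial a separate scan from 50 for precursors under 250. Other labs don't all find this limit, so I'll compare absolute heavy-ion intensities from three standards spanning my range, starting at 50, 70, 85 and 100 with energy and filling fixed. I'll keep the lowest start that preserves them.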